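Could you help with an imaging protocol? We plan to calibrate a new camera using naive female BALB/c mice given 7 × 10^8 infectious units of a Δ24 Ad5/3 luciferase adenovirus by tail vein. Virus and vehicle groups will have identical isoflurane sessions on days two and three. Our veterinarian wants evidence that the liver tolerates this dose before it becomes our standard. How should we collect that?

Repeated anaesthesia is the obvious worry, but your vehicle mice get the same sessions, so it is controlled for.

I would think more about the fact that one injection delivers two possible insults, one on arrival and another once the material starts working. When injuries run on separate schedules and their marker clears from the blood, a sample timed for either can miss the other entirely.

Here the first is probably the incoming capsid, which is associated with the death of Kupffer cells, the liver's macrophages, and with raised enzymes at about 12 hours. The second is linked to viral gene expression in the liver, comes at 48–72 hours, and can be severe. It would be convenient to bleed only during imaging, but with your vector and strain, enzymes can be back to normal by then. You could adopt a damaging dose believing it harmless.

Neither time alone establishes safety, so bleed both groups at 12 hours and again at 48–72 hours. Measure ALT and AST for hepatocyte injury, add LDH as a nonspecific indicator of Kupffer cell death, and compare with vehicle at each time. Watch for lethargy, prostration or bluish extremities 10–30 minutes after injection, and follow weight through 72 hours with humane endpoints agreed beforehand. Results are mixed between labs, so check the timing in a small pilot at 6, 12, 24, 48 and 72 hours, keeping an early and a late bleed in the final protocol.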